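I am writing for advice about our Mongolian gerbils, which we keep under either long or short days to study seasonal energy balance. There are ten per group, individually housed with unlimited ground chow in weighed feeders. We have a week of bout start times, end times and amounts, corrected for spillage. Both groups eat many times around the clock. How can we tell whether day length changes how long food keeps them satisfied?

I would relate each pause to the food estimated to be in the gut when it begins. The tempting calculation, pause length over meal weight, treats a 0.2 g meal on top of 0.4 g of leftovers as a third as filling as 0.6 g eaten from empty. It also lumps ordinary waiting together with the delay that food causes.

1. Define meals identically in both groups, and start each animal's fullness at zero after a long pause.

2. Let fullness empty at a rate of k times its square root. If a bout leaves E grams and the next starts t minutes later, max(0, √E − kt/2)² grams remain. Add the new bout's weight and continue through the week. This carrying forward is the essential step.

3. Keep k common to both groups. If you know that x₀ grams take T minutes to clear, use 2√x₀/T. Otherwise, select the value that best predicts held-out intervals in your long-day controls.

4. Match every complete intermeal interval to its starting fullness. Analyse light and dark separately, especially as your groups get different amounts of each, but never reset fullness when the lights change.

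5. Fit `interval ~ fullness * daylength + (1 | gerbil)`, adding random slopes if the data allow. The intercept represents baseline waiting and the slope represents added minutes per gram. Compare slopes and predicted pauses at fullness values both groups reach.

6. Refit with k multiplied by 0.5 and 1.5. This approach rests mainly on rats, so test it in gerbils by overlaying a moving average and seeing whether it predicts withheld intervals better than the pause-to-meal ratio.

7. Examine meal termination separately, using logistic regression of whether a bout ends the meal on fullness.

If day length alters emptying itself, that could resemble altered sensitivity to fullness. Only an independent emptying measurement will distinguish them.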